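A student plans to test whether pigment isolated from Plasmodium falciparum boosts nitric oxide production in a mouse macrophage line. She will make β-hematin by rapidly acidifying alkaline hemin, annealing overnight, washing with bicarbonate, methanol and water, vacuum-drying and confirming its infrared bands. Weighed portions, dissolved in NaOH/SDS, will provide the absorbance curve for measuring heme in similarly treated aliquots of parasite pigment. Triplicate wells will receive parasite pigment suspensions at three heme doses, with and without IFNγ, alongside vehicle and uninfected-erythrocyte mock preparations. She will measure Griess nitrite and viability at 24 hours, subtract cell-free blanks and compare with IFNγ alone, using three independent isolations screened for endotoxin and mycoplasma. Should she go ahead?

The synthetic material's role determines how closely it must resemble parasite pigment. Rapid acid precipitation can give β-hematin with different crystal size, crystallinity and surface properties from natural hemozoin. That would matter if it were used to stimulate the macrophages, but here it only calibrates the heme measurement. NaOH/SDS converts both materials to the same soluble heme species, so their original crystal differences should disappear before absorbance is read.

Weighing could introduce a bias if the standard retained salt or water, but washing and vacuum-drying should keep that small. Residual unconverted hemin has nearly the same heme content by mass, within roughly five percent. Protein and lipid in the parasite pigment do not inflate the dose, because that material is measured by heme absorbance rather than weight, and the detergent limits turbidity. Any modest calibration error would shift all doses together without creating a nitric oxide response.

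In the cultures, pigment could absorb or scatter light at the Griess wavelength, which the cell-free blanks address. Uptake by cells could leave slightly less suspended pigment than in the corresponding blanks, but that would tend to understate a boost. Endotoxin and mycoplasma could both cooperate with IFNγ, and she is screening for them. The mock preparation covers erythrocyte and isolation carryover, while viability measurements help distinguish toxicity from a lack of stimulation. Parasite lipids or DNA attached to the crystals might contribute to an effect, but they are part of the isolated pigment she has set out to test.

I see little risk that these issues would mislead her about whether isolated pigment increases nitric oxide production in this cell line. I am fairly confident that the calibration is appropriate and the comparisons answer her question, so she should go ahead as planned.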